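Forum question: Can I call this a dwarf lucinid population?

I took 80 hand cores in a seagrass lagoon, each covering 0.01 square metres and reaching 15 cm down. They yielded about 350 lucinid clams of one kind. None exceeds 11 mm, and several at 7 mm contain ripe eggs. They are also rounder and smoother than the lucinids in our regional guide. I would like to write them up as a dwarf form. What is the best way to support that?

Most people would first take more cores and show that the histogram still ends at 11 mm. That adds little, because every core shares the same depth limit and covers very little ground. The eggs do not settle it either, since clams can go on growing and changing shape after they first breed. What you need most is a large volume of deeper sediment.

1. List your sizes by collecting method, with penetration, depth sieved and total area.
2. Where permitted, dig or suction-sample broad plots well below 15 cm, sieving each layer separately. Look through old dredged collections too, including larger lucinids filed under other names.
3. Work out what your cores could overlook. With no large clams in area A, the 95% upper density limit is about 3/A. Your 0.8 square metres leaves room for nearly four per square metre. Clumping would allow more, and the figure tells you nothing about life below 15 cm.
4. Line up the shells by size and plot height/length and width/length against length. If the ratios are still shifting at 11 mm, do not treat the round outline as final.
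5. Test whether any larger shells belong with yours by comparing the larval shell at the beak (the prodissoconch) or DNA. Outline alone could split one species into two.
6. Give breeding size and greatest observed size separately. Until you have dug deeper, write: "Cored specimens reach 11 mm and are ripe at 7 mm. Larger clams may have been missed, so final size and shape are unconfirmed."

If extensive deep samples also stop near 11 mm, your case becomes much stronger. Your clams may really be small. This caution rests on a few field observations in another family, whether burial, rarity or patchiness explains them is untested, and there is no multiplier for estimating true size.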